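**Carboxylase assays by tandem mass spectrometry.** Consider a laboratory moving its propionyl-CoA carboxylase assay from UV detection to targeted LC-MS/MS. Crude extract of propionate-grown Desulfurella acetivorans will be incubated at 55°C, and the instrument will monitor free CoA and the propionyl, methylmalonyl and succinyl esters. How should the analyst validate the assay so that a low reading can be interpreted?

Any detector restricted to CoA compounds misses released acid. On limited evidence, these extracts can yield labeled free methylmalonate from [¹³C]bicarbonate despite little thioester, whether through hydrolysis or weak activity.

Validation therefore starts with recovery. Replace propionyl-CoA with about 0.1 mM methylmalonyl-CoA, incubate at 55°C with and without extract, and analyze samples quenched cold at 0, 1, 5 and 10 minutes. Retain the assay if the spike persists and product formation is linear with time and protein. Follow succinyl-CoA or succinate where conversion to them dominates. Otherwise, when recovery or sensitivity is poor, try labeled methylmalonate by GC-MS.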